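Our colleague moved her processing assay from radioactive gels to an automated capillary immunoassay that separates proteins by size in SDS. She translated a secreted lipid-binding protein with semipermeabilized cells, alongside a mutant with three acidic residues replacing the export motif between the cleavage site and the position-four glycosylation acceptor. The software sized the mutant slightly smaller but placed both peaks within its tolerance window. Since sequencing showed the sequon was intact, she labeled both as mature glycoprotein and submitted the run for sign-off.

Apparent size in SDS reflects glycans, signal peptide retention and charge together, in a capillary just as in a slab gel. A tolerance window can therefore hide a real processing difference. Wild type can acquire a glycan beside its receptor-binding motif, while an acidic replacement can prevent that addition without disturbing cleavage or the sequon. Her smaller peak could be one glycan short.

Before sign-off, she should do the following.

1. Build acceptor asparagine-to-glutamine references for wild type, mutant and a cleavage-defective construct.
2. Run all samples together, with and without proteinase K, and assign only protected peaks. Wild type must resolve from its reference. Otherwise, she should use a long slab gel, where a glycan contributes about 2–3 kDa.
3. Overlay the traces. A mutant coinciding with both cleavable references, below wild type, is cleaved but unglycosylated. If those references separate, the cleavage-defective one helps distinguish charge from a retained signal peptide.
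4. Add Endo H, which should move only glycosylated peaks.

Evidence for this loss is slim and varies between labs. Some acidic mutants keep their glycan, so her controls must decide the label.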